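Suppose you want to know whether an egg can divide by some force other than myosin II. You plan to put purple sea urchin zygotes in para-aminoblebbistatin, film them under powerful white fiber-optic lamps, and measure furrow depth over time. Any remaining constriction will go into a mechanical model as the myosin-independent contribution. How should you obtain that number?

Start with embryos kept dark. Five to seven minutes of that intense light sets arrested embryos constricting, and they can divide while still bathed in drug. Your model could credit a new force with something your lamps triggered. We don't know whether they inactivate the inhibitor or act through heat.

So film half your arrested embryos and keep half dark, equally cool. When solvent controls have cleaved, score both together for deep furrows or division. If only the filmed half escapes, leave those movies out of the model and measure unexposed aliquots.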